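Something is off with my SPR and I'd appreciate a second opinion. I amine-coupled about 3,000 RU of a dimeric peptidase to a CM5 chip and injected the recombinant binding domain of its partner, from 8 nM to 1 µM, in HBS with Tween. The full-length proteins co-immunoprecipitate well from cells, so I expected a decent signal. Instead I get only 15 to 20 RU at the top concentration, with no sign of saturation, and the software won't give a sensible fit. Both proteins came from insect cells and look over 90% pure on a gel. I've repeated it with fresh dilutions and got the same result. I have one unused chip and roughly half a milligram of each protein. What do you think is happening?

My best bet is that amine coupling has inactivated the peptidase or blocked its binding site. For illustration, a 30 kDa partner binding 100 kDa subunits should give about 900 RU at saturation, so your signal could be just background.

- Coupling damage is likeliest, since acidic immobilisation buffer can disrupt a dimer. Capture it at neutral pH through a tag or light biotinylation instead, aiming for 500 to 1,000 RU.
- The isolated domain may be misfolded, aggregated or missing a required processing step. Check it by size exclusion and intact mass, and remake it if necessary.
- The interaction may really be weak, because co-IP can benefit from avidity, other domains or bridging proteins. That calls for concentrations of 10 to 20 µM or a longer construct.

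Before opening the last chip, mix about 50 µg of each at 5 to 10 µM and run analytical size exclusion or a pull-down against single-protein controls. Check the peptidase stock's activity too.

If they bind, blame the surface. Put streptavidin or an anti-tag antibody on the new chip, including the reference cell, and test both orientations, remembering that injected dimer adds avidity. Use single-cycle kinetics to avoid harsh regeneration. If they don't bind, save the chip and try co-expression or a longer construct.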